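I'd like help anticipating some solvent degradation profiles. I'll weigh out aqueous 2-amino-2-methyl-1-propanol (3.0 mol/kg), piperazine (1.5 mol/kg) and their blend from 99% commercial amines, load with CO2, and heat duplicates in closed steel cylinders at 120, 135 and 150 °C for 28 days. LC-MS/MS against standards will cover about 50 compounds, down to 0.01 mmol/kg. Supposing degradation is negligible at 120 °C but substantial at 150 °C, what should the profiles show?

Targeted LC-MS/MS reports what is present, whenever it formed. A 99% amine can contain 1% of other material, which here means up to roughly 15–30 mmol/kg, over a thousand times your detection limit. Some will be water, but synthesis and storage also leave related amines that overlap with degradation products.

The 120 °C profiles will therefore probably show several compounds even with negligible degradation. Plausible ones are N-methylated AMP from the AMP, and ethylenediamine, alkylpiperazines and aminoethylpiperazine from the piperazine. Unreactive impurities should be at similar levels at all three temperatures, and should appear in the blend in proportion to the amines used.

True products should rise through 135 to 150 °C. Expect 4,4-dimethyl-2-oxazolidinone from AMP, formylpiperazine and aminoethylpiperazine from piperazine, and additional cross-products in the blend.

Because one compound can have both origins, analyse unheated, CO2-loaded portions of all three solutions from the same lots, and count only increases above those baselines as formed during heating.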